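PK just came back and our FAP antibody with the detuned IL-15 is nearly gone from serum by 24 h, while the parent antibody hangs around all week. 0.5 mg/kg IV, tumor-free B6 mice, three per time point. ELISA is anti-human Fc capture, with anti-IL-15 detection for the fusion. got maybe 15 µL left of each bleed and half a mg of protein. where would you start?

I'd rerun the bleeds with Fc capture and anti-human Fc detection, since your current assay can't distinguish clearance from loss of the IL-15 epitope. Dilute 2 µL at least 1:50, use the fusion as the standard in matched serum, and run both formats together.

If Fc is gone too, my best bet is an IL-15 receptor sink, which can dominate at 0.5 mg/kg, especially if your detuning spared IL-15Rα binding. Compare 0.5 and 5 mg/kg in three mice each (about 330 µg total), bleeding at 5 minutes and 6, 24 and 72 hours, and watching weights. Slower clearance at the high dose supports a sink, so weaken the remaining receptor binding or mask the alpha site with a sushi domain.

Equally fast clearance at both doses suggests liver uptake through aggregation, stickiness or poorly sialylated glycans. Run analytical SEC on 20 µg before dosing, and repurify if needed. If it's clean, check heparin binding and glycans. A receptor-dead fusion would settle an ambiguous result.

If Fc persists, the IL-15 is clipped or masked, perhaps by soluble IL-15Rα. Pool 3 µL per mouse at each time point, pull down human Fc and run a reducing anti-Fc blot. A smaller fusion chain calls for a shorter or redesigned linker, while a full-length chain calls for another detection antibody.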